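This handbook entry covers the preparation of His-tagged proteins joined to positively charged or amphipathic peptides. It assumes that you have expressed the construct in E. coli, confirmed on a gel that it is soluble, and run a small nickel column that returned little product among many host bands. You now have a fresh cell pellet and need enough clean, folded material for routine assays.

Give the crude lysate 15–18 hours with 0.2% sarkosyl at room temperature before clarifying it. Loaded immediately, such fusions often pass through the column, perhaps because their tags are hidden.

1. Lyse in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors, because EDTA strips nickel.
2. Reserve an untreated sample, since evidence covers few scaffolds.
3. Combine nine volumes of lysate with one of 2% sarkosyl in the same buffer. Mix gently for the full period, because shorter or colder treatment is unvalidated.
4. Spin at 15,000 × g for 45 minutes at 4°C, then filter at 0.45 and 0.22 µm to protect the column.
5. Load, wash with Tris and salt, and run a linear gradient into that buffer plus 500 mM imidazole and 0.2% sarkosyl to release the target.
6. Dialyze into detergent-free buffer, because sarkosyl slightly alters conformation while present.
7. Blot flow-through and wash from both samples to confirm better capture. Check size, aggregation and activity, because some proteins tolerate detergent or long incubations badly.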